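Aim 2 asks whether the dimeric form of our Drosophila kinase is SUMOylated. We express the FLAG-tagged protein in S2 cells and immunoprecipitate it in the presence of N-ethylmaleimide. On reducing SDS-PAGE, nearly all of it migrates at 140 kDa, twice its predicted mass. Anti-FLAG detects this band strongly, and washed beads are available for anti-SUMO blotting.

Scoring a blank at 140 kDa as "unmodified" could be wrong, because an SDS-resistant dimer can hide SUMO on the membrane while displaying FLAG. We will therefore dissociate it by prolonged incubation in reducing 2× SDS loading buffer, trying 5 to 60 minutes at 95°C as an unvalidated starting range. We will choose the mildest treatment that converts nearly all dimer into monomer. Beside an intact reference, we will probe for coincident FLAG and SUMO bands roughly 15–20 kDa above the monomer per SUMO. A negative counts only with successful dissociation and a detected SUMO-positive control.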